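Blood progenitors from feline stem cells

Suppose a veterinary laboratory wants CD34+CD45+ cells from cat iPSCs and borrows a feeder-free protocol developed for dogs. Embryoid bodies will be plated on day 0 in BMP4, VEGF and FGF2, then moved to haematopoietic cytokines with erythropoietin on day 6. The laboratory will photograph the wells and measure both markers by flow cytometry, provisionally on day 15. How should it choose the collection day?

The collection day should follow the markers, because visible cell production can be misleading. In dog cultures on this protocol, CD34+CD45+ cells are present mainly on days 6–7 and cannot be detected by day 9. Round cells go on accumulating until day 18, but become almost wholly erythroid. A productive-looking day 15 well can therefore lack the desired cells.

That schedule apparently comes from one efficient canine line. In the cat, an early window is something to check for.

Prepare replicate wells for each of days 5–9 and for day 15. Combine the floating cells with the dissociated adherent layer, a sensible starting choice while the best fraction remains unsettled. Stain with CD34 and CD45 antibodies verified to recognise feline cells, alongside a viability dye and isotype controls. Multiply the viable cell count by the double-positive fraction of live cells to obtain the yield per well.

If no day exceeds background, examine the staining and CD34 induction. Otherwise, retain day 15 only if it matches the best day within replicate scatter. If it falls short, collect at the measured peak.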